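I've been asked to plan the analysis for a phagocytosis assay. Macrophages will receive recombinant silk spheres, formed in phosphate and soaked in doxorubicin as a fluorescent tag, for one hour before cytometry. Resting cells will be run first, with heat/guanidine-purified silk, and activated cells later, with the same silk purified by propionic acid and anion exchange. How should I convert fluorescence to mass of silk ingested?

A single conversion factor assumes that one protein, prepared two ways, builds one kind of particle. But preparation can leave a mark that shows up on assembly, probably through folding that changes which residues face outward.

My tag binds after assembly, and the route changes along with the cell state. If the later spheres carry more tag, I could credit activation with extra eating that never occurred.

That is the likely direction. Despite being less negative in solution, acid-extracted silk can make spheres roughly twice as negative that hold some 70% more doxorubicin. The figure is too tentative to use as a correction. Those spheres also tend to be larger and porous, which could alter ingestion itself, so arithmetic won't rescue this design.

I'll ask for one sphere batch to serve both cell states. If both stocks must be used, I'll precipitate each with 20% ammonium sulfate, redissolve in 6 M guanidine thiocyanate and dialyze against 10 mM Tris, pH 7.5, then give both kinds of sphere to both cell states. That treatment evens out size and appearance, but isn't known to equalize charge or loading. Each finished batch will therefore get its own zeta potential, loading measurement and fluorescence per milligram, and I'll convert with that batch's value.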